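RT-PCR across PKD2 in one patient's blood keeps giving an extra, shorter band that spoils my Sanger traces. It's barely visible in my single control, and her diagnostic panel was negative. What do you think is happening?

My best bet is a real transcript that skips an exon or uses a cryptic splice site, and it could be her missing diagnosis. Panels can miss deep intronic variants and small exon deletions, or dismiss synonymous changes that affect splicing. The main alternative is a normal isoform, since PKD2 is alternatively spliced and your control has a trace of it. One control can't separate those, and pathogenic variants often boost skipping that already occurs at a low level.

The quickest step is to sequence the short band. Separate the products on a 2% gel, cut out both and Sanger them individually, cloning if they stay mixed. Your spoiled traces may already help, because the double peaks should begin at the alternative junction. A join at exon boundaries or plausible cryptic sites supports splicing, so check whether it shifts the frame. A join between short repeats without splice sites suggests an RT artefact, which a hotter, thermostable RT should reduce. An unrelated sequence calls for new primers.

Then repeat on a fresh sample alongside five to ten controls collected and processed identically, since delays in handling blood can alter splicing patterns. Use primers in the flanking exons, a no-RT control and as few cycles as possible, because PCR favours shorter products. Quantify by fragment analysis and look for the junction in GTEx. If other controls match her, it's probably normal, and a primer inside the skipped region will clean up your traces.

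If she stands out, sequence that exon and its neighbouring introns from genomic DNA, check for a deletion by MLPA, and ask the diagnostic lab to revisit coverage and filtered variants. Include changes at the branchpoint, usually 15 to 40 nt upstream of the exon, which can cause skipping despite a low SpliceAI score, and any new AG between it and the acceptor. A heterozygous SNP in the amplicon is especially useful, because a short product from just one allele points to a cause in cis. Nonsense-mediated decay may be hiding much of the effect, which cycloheximide-treated cultured cells can reveal. Should nothing turn up, move to genome sequencing, and get any finding confirmed diagnostically before it's used for her family.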